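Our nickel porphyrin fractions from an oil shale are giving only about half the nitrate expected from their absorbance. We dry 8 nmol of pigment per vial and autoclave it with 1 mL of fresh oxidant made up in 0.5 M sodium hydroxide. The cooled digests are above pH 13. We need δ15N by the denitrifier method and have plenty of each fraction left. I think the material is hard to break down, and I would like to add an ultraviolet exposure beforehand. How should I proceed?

Go ahead with the irradiation. Low recovery can be wrongly blamed on a resistant pigment when a persulfate reagent contains little base. Decomposition of 0.05 M persulfate uses about 0.1 M hydroxide, which can exhaust a weak recipe. Your digests start at 0.5 M and finish above pH 13, so they have not run short. Complete conversion without light has never been assured for nickel complexes or natural extracts, and pretreatment is the normal choice for them.

1. Keep the aliquots at 8 nmol of pigment. At four nitrogens per molecule, each can supply 32 nmol of nitrate. Doubling the load would not remove any isotope bias from partial conversion.

2. Expose them to ultraviolet light in dichloromethane for six hours, using clean quartz tubes. Keep the volume small, because solvent can supply most of the nitrogen blank.

3. Treat solvent blanks and a porphyrin standard of known δ15N identically.

4. Transfer everything to combusted vials and evaporate to complete dryness.

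5. Add 1 mL of 0.05 M recrystallized potassium persulfate in 0.5 M sodium hydroxide, which takes 1.35 g and 2.0 g, respectively, per 100 mL. Close tightly and autoclave for 55 minutes at 120°C.

6. Measure nitrate by chemiluminescence, subtract the blank, and divide by 32 nmol to obtain the yield.

7. Once recovery is close to complete, neutralize the digests and run the denitrifier analysis. Look for the standard to fall within about 0.4‰ of its elemental analyzer value.

If the shale fractions remain low while the standard converts fully, recheck the concentrations you derived from absorbance, and look for coeluting organic matter that could be consuming the oxidant.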